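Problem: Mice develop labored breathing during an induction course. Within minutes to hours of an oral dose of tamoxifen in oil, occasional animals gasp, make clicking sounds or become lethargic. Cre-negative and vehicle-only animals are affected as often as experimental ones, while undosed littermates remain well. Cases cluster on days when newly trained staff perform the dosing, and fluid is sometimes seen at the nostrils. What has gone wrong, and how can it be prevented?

The oil is almost certainly entering the airway, either through a misplaced gavage needle or by reflux and aspiration. Affected vehicle controls exclude tamoxifen and Cre, and nasal fluid points to the lungs. Esophageal perforation is the other possibility. Necropsy separates them: aspiration leaves oily froth in the trachea and mottled lungs, whereas perforation leaves oil in the neck or chest cavity.

Euthanize gasping animals promptly, tell your veterinarian, and have experienced staff dose until the trainees have been retrained and observed.

Scruff firmly enough to align the head and body without compressing the throat. Use a ball-tipped needle or flexible tube, usually 20 to 22 gauge for adults, measured from mouth to last rib. Slide it along the palate and let the mouse swallow it, withdrawing at any resistance. Check that breathing is normal, deliver slowly, and finish before pulling back. Keep volumes near 5 mL/kg, about 100 to 125 microliters, and wipe the needle so that oil cannot drip onto the larynx. Watch each mouse for 15 minutes and recheck later that day and the next morning.

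If cases continue, consider intraperitoneal tamoxifen, typically 75 mg/kg daily for five days, or tamoxifen chow, and confirm recombination with the new route.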